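Dear Student,

A hasty reader, seeing a DNA-copying enzyme crippled by a loop deletion, would declare the loop essential. Yet the customary deletion can include a hinge residue that contacts DNA. Put back that residue alone and activity returns, with the rest of the loop still missing.

An edit removes whatever happens to reside there, including functions we never meant to test. Now to your proposal.

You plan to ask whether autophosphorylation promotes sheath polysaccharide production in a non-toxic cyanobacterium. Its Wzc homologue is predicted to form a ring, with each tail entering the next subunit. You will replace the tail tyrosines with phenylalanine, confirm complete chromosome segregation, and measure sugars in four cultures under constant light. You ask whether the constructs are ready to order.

Not before we consider that your target lies at a joint, where mechanical damage can be mistaken for loss of regulation. The phosphate sites are your loop, and the tyrosine hydroxyl that probably grips the next subunit is your hinge. Phosphate and phenylalanine could each release that grip. A thin sheath would then persuade you that phosphorylation promotes production, even if it does the opposite. With only one organism showing this reversal, I suspect it in yours but cannot promise it.

Unlike the hinge, the hydroxyl can't be restored separately, because it is the very place where phosphate attaches. Since removing it may imitate phosphorylation, please order constructs that preserve the tail. You need the Walker A lysine changed to alanine, the partner phosphatase deleted, and both changes together. A gain in polymer with the inactive kinase and a loss with the deletion would indicate inhibition, and the opposite would support your hypothesis. The double should follow the inactive kinase. Call your phenylalanine mutant unphosphorylated in behaviour only if it does so too.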